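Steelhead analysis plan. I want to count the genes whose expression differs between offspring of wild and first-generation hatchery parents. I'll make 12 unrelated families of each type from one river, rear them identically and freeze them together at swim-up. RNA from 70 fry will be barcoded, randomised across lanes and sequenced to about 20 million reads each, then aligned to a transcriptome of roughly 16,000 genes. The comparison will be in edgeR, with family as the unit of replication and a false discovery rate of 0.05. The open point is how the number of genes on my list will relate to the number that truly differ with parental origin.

Read counts measure each transcript's share of the RNA in a fry, so they respond to tissue proportions and developmental stage as well as regulation. If one group were consistently further through yolk absorption, many genes could differ for that reason. Identical rearing and collection at swim-up should keep this small, provided fertilisation dates are comparable. Any remaining difference in development or egg provisioning caused by parental origin still belongs in the count, although it would not demonstrate genetic adaptation.

If origin had no effect, families would still differ, and treating siblings as independent could produce a spurious list. Using family as the replicate, for example by summing siblings' counts, prevents this, while randomisation protects against lane effects. With no true differences, the list would usually be empty.

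The larger issue is hidden signal. Twenty million reads measure most genes well, but the comparison remains 12 families against 12. As a rough illustration, with 20% variation between families, the standard error of a group difference is about 8%. Twofold changes would be found easily, whereas most 10% changes would be missed. The false discovery rate limits wrong entries and places no limit on omissions.

The list will therefore most likely underestimate the true number, possibly severalfold if small effects predominate. A list of 500 would contain roughly 475 or more real differences in expectation, with an unknown number undetected. It should be reported as the number detected at FDR 0.05 and read as an approximate lower bound for this stage and population.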